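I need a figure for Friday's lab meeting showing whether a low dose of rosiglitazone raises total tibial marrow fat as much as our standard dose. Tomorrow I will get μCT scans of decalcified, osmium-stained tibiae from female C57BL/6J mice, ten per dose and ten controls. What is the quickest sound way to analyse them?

A quick plot of totals could make the doses look alike when they differ. Tibiae with a ruptured proximal cortex underreport proximal and total fat, sometimes masking a large response, yet lose no detectable distal fat. Good distal staining therefore clears nothing.

However they were stored or shipped, check every bone's proximal cross-sections for wall breaks, blind to dose. Split the volumes at the tibia-fibula junction and compare broken with unbroken bones within each group. On Friday, present proximal and total fat from intact bones, with everything pooled in a second panel.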